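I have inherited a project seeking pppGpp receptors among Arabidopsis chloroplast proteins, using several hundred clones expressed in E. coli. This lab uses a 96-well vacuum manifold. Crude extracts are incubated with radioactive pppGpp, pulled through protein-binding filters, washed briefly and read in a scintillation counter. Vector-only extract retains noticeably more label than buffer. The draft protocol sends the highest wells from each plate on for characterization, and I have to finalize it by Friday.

A filter retains host proteins along with the expressed one, so those vector-only counts may come from GTP-binding proteins catching pppGpp. Chloroplast GTPases in the collection could add large well-to-well differences. Picking only the highest wells might then exclude a selective receptor before any specificity test reaches it.

I am rewriting the protocol so that every extract is filtered twice, once as drafted and once with 100 µM nonradioactive GTP to block shared sites. Replicates get whatever is left.

I will divide blank-corrected retained counts by input counts, then take Z = (value − plate mean)/plate standard deviation for each condition, using library wells only. Anything over 2.5 in either set goes forward. Signals withstanding GTP suggest selectivity, whereas those erased suggest dual binding. Both need a look at raw retention and confirmation by titrating and competing purified protein.

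The idea rests on slender evidence from spot assays, so I must check it on this manifold. I will tune GTP until vector and GTPase counts drop while a known selective binder stays distinguishable.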